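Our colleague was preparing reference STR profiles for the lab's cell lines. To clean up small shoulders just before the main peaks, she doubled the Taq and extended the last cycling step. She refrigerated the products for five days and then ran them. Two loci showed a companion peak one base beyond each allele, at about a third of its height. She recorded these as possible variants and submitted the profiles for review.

These calls should wait. Taq can keep working in the refrigerator, putting a second untemplated base on A-tailed product, and both of her adjustments encourage that. Dividing the longer peak's height by the sum of both heights suggests about 25% conversion.

She should repeat the PCR with just enough enzyme and extension to remove the shorter shoulders, run a portion straight away, and promptly add EDTA to about 3 mm to half the remainder. If the companions grow only in the untreated half over five refrigerated days, they are storage artifacts, and quenching should become routine.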